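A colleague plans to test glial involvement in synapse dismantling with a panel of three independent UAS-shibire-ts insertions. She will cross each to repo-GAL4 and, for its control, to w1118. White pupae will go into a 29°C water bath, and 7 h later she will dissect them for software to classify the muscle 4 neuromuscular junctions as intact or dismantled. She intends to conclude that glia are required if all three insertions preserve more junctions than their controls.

The panel needs one more cross before it starts: repo-GAL4 × w1118. Heterozygous repo-GAL4, with no shibire present, leaves half or more of these junctions undismantled at her temperature and time point. UAS-only pupae look close to normal. Every experimental group carries the driver and none of her controls does, so all three insertions could agree even if shibire contributed little. The driver can supply most of each apparent effect.

I recommend setting up the added cross alongside the other six and rearing everything at 18°C. She should shift white pupae to the same bath, dissect at 7 h, and score several animals per genotype, keeping the identities hidden while she adjusts the software.

She should then examine the controls before the experimental groups. Similarly low arrest in both kinds would let her proceed with this driver. High arrest in both calls for a review of staging and scoring. Clearly higher arrest in the driver-only group shows that the problem is present, without saying why. Each insertion earns credit only for arrest above that group, and both kinds of control belong in the figure.

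Measuring the baseline will not lower it. If the insertions all reach 100%, glia may contribute, but the assay cannot show how much. Should there be little room above the driver, she should sample several times through head eversion, recording that event and gas bubble formation. Slow development and direct interference by the driver stock are both untested explanations. If the excess vanishes at matched stages, she should compare every genotype by stage, including the shibire groups. If it remains, she can try backcrossing or a different glial driver, measuring the baseline afresh because neither is a proven cure.

I would approve the plan with seven crosses in the first round and repo-GAL4/+ as the reference.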